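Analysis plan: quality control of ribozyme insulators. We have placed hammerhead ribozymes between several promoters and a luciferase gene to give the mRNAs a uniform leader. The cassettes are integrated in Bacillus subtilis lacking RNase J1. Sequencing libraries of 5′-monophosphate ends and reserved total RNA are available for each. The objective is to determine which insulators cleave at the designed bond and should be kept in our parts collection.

Rationale. No insulator will be rejected on its monophosphate profile alone. Hammerhead cleavage yields a 5′-hydroxyl, which these libraries cannot capture. In this host, hydroxyl ends from glmS and EndoA lose two nucleotides to an unidentified activity, leaving a monophosphate. An accurate insulator could therefore seem to cut 2 nt late. Extending this behavior to hammerheads is an inference that we will test.

Procedure. The first nucleotide after the designed bond will be numbered +1. We will tabulate read starts at each position without merging neighbors. Reserved RNA will undergo end-enriched sequencing with cDNA circularization, which detects ends regardless of phosphorylation. A catalytically inactive version of each ribozyme will serve as a control.

Decision rule. A +1 end in the circularization library, with a monophosphate peak at +3, will be scored as correct cleavage followed by trimming. Both must disappear in the inactive control after normalization to local RNA abundance. Additional downstream peaks may represent repeated trimming. Insulators will not be ranked by +3 height, because the trimmed fraction is unknown.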